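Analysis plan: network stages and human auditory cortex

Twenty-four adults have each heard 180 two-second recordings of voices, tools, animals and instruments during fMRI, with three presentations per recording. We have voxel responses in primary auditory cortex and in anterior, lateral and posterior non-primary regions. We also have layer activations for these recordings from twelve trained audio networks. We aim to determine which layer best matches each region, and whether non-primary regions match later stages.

Every assignment will be made with both regression and representational similarity analysis (RSA). Regression reweights units and can ignore features absent from cortex, while RSA counts those features against a layer. Neither is established as correct. Each can replicate almost perfectly while choosing different layers, so bootstrapping only one would overstate our certainty.

1. We will fit cross-validated ridge models from each layer's time-averaged activations to each voxel. The score will be the squared held-out correlation divided by the product of the measured and predicted responses' reliabilities. Each participant's region will receive the median of its voxels' best layers.

2. For each layer and each participant's region, we will compute one minus the Pearson correlation between patterns for every pair of recordings. We will select the layer whose dissimilarities have the highest Spearman correlation with the region's, and score it on held-out recordings. Correlating each participant's dissimilarities with the others' average will give the ceiling.

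3. We will retain networks that outpredict a spectrotemporal filterbank, convert best layers to relative depth, (index − 1)/(number of layers − 1), and average over participants.

4. As the decisive check, we will correlate regression and RSA depths across network-region pairs, then correlate depths between participant halves within each metric. Low within-metric agreement will indicate noise. High within-metric agreement with much lower between-metric agreement will indicate metric dependence, which further recruitment is unlikely to resolve.

5. Under each metric, we will test regional depth differences with paired signed-rank tests across networks, and check that permuting weights within layers abolishes the ordering.

6. Adjacent panels, one per metric, will plot primary against non-primary depth with one point per network. We will name a layer outright only where the metrics agree, and label other assignments by metric.

Our main claim will rest on what both support, which may be regional ordering alone. Agreement will not establish shared computation.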